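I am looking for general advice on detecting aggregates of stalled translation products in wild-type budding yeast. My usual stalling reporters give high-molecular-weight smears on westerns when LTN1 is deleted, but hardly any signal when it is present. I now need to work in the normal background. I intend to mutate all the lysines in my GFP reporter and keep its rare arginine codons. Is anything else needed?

Yes, you need a protein that tolerates those mutations. GFP without lysines builds up poorly, so expect CAT-tailed chains but no detectable aggregates in ordinary lysates. Switch to a lysine-free, HA-tagged Protein A ZZ domain, and stall it on mRNA cleaved by a downstream hammerhead ribozyme, leaving out the stop codon. This pairing can give conspicuous aggregates with Ltn1 present, though the evidence is qualitative. Verify that a normally terminated version is about as abundant as its lysine-containing twin, then look for a smear well above the tailed chains.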